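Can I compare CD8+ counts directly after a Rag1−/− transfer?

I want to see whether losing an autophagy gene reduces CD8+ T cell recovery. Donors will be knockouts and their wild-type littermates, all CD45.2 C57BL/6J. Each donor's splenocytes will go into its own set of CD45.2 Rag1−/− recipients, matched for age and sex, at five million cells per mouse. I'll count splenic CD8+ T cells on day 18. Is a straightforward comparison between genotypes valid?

Yes, it is. The transfer that causes trouble is the one where CD45.1 and CD45.2 C57BL/6J splenocytes are mixed in a CD45.2 Rag1−/− mouse. There, CD45.1 CD8+ T cells reach a severalfold excess in the spleen by day 18 even when both donors are wild type, and a mutation on the CD45.2 side can wrongly take the blame.

Your donors are CD45.2 littermates going into separate CD45.2 recipients. Whether that excess comes from a reaction to the host's marker or from other genetic differences between the two strains, it involves a CD45.1 donor, and you have none. Your wild-type littermates already provide the right reference.

Carry on in the normal way:

1. Prepare the suspensions side by side, count viable cells, and stain a sample of each for CD8+ T cell frequency. Five million splenocytes may contain different numbers of CD8+ cells in the two genotypes.

2. Assign the matched recipients at random and inject intravenously, recording which donor each received.

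3. On day 18, process each whole spleen identically. Gate on live, single, CD3+ CD8+ cells and obtain absolute numbers with counting beads or a total cell count.

4. Divide the CD8+ cells recovered by the CD8+ cells injected for each mouse.

5. Compare the genotypes on a log scale, and report the fold difference with its confidence interval. Recipients sharing a donor are not independent tests of genotype, so average them or include donor in your model.

Describe the outcome as recovery, because a count reflects both division and survival. It will show how the cells fare without a wild-type rival, so a defect that appears only under competition lies outside the question this design answers.

You asked whether the knockout's CD8+ cells are recovered in smaller numbers, and this experiment measures that. Run it as planned and compare the two genotypes directly.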